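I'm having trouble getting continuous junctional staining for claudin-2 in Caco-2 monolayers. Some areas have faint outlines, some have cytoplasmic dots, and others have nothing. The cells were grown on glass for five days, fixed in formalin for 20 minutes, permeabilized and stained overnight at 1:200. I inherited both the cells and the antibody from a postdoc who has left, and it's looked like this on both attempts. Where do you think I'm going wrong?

My best bet is fixation, since claudins often stain poorly after formalin. Co-stain for ZO-1 to separate the causes: continuous outlines point to fixation or claudin-2 itself, while broken ones implicate the monolayer.

1. Compare formalin with methanol at −20°C for 10 minutes, without detergent, trying the antibody at 1:50 and 1:200.
2. If ZO-1 is patchy, the junctions are probably immature. Seed more densely and stain about a week after confluence, ideally on filters.
3. Claudin-2 is naturally uneven in Caco-2 and can fall with differentiation, so some negative areas and vesicles may be real. Blot a lysate, and thaw an earlier, mycoplasma-free stock if it's weak.
4. The inherited antibody may have deteriorated. Test it on MDCK II cells, which express plenty of claudin-2, and replace it if those fail too.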